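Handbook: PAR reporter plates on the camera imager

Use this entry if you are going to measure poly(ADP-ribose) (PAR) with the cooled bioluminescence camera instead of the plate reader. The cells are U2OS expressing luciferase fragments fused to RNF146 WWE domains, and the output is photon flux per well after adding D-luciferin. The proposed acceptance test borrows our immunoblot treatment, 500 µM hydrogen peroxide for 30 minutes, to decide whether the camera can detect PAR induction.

The light in each image arises when WWE domains bind PAR and bring the luciferase fragments together. In U2OS cells treated for 30 minutes, output increases across about 12.5–50 µM peroxide and is suppressed at higher doses. A camera collects the same light as a plate reader, so testing at 500 µM could make a working setup look insensitive.

1. Prepare the sensor and a matched line with R163A in the WWE attached to the N-terminal fragment. This mutation prevents PAR binding, giving a check on unrelated changes in brightness.
2. Seed 5,000–20,000 cells per well in a 96-well plate, using DMEM with 10% heat-inactivated fetal bovine serum, and grow for 24 hours. Keep both lines on one plate so they share the same handling.
3. Treat both for 30 minutes with vehicle or twofold peroxide dilutions spanning 3–400 µM. A single dose cannot locate a peak.
4. Treat separate wells with 500 µM methyl methanesulfonate (MMS) for the same time. This tests the sensor without peroxide.
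5. Change to medium containing 150 µg/mL D-luciferin, wait four minutes and image. Consistent timing keeps plates comparable.
6. Measure equal regions over the wells and divide each line's treated flux by its vehicle flux. This removes baseline differences between lines.
7. Compare the lines. A rise confined to the sensor indicates PAR. Do not score a similar drop in both as PAR loss. The mutant is not known to reveal peroxide suppression, so locate the peak from the sensor's own curve.
8. Choose a stimulus that shows the response. Stay below the peak if the curve turns down, use the rising range if it never does, and use MMS if only MMS works. If nothing responds, inhibit the PAR-degrading enzyme PARG to let PAR accumulate, and verify expression of both fragments.

Judge the camera using the stimulus selected in step 8.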